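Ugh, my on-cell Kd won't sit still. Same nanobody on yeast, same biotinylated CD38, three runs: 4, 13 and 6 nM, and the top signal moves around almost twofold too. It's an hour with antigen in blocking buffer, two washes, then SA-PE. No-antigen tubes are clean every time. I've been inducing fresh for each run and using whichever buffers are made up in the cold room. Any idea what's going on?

My best bet is the changing buffers, especially the blocker. Milk, serum and some BSA preparations contain biotin, which competes for SA-PE if present during that step and lowers the top signal. Differences in pH, salt or blocker can also shift the apparent Kd. Make one batch of PBS, pH 7.4, with 0.1% biotin-free BSA, filter it and use it throughout.

Next is induction. Display level readily varies twofold, which moves the plateau, and it moves the fitted Kd too if the cells deplete the antigen. A million yeast at 50,000 copies each carry about 80 fmol of nanobody, while 100 µL of 1 nM CD38 contains only 100 fmol. Use 100,000 cells and enough volume for a tenfold antigen excess, about 1 mL at 0.1 nM. Fix the starting OD, induction time and temperature, co-stain the display tag, and fit the median PE of display-positive cells.

Timing could also contribute, since an hour may not reach equilibrium at the lowest concentrations, and antigen dissociates once you start washing. Bind for three hours at a fixed temperature with mixing, wash ice-cold, give SA-PE 15 minutes on ice, and read promptly at fixed cytometer settings.

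To separate these, titrate one induction in duplicate in the fresh buffer, alongside the cold-room buffers you used, with about ten points from 0.1 to 300 nM. Add one fresh-buffer series incubated for just an hour. A difference between buffers or times identifies the culprit. If they all agree, compare separate inductions on one day. If your old runs included a tag stain, check those first, as a plateau that tracks the tag points to display level.

Should it still wander, try fresh CD38 in single-use aliquots and SA-PE that has never been frozen. Twofold scatter between days is ordinary for this assay, so you aren't far off, and your current data support an apparent Kd of about 7 nM (geometric mean, range 4 to 13).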